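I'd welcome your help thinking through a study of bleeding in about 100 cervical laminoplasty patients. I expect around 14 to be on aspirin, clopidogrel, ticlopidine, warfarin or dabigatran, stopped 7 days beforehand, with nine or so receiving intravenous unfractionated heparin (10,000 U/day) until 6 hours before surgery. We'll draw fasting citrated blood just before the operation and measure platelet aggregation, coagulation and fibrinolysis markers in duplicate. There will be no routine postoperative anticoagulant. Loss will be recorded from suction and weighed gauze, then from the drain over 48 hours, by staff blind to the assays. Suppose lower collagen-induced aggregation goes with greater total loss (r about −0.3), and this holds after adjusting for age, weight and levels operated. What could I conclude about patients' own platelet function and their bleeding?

Let's follow what touches these platelets, starting with the drugs, which could both lower aggregation and increase bleeding. Seven days replaces most platelets exposed to aspirin or clopidogrel, although ticlopidine can linger. Warfarin and dabigatran should have largely worn off. Heparin can alter platelet responses, but at this dose its half-life is roughly an hour, leaving little after six.

How much residue would we need? For 14 patients in 100 to create the whole correlation, they would have to differ by roughly two standard deviations in both aggregation and loss. That is unlikely after this washout, and we can check by excluding them.

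Next, citrate lowers calcium, while tubes, spinning and waiting alter responsiveness. With uniform handling, these mostly add noise. Platelet count and haematocrit can affect both the assay and bleeding, so we should adjust for them, though normal counts are unlikely to explain everything. Suction and gauze also collect irrigation fluid, and drains collect serum, but neither should track aggregation.

We can reasonably conclude that weaker intrinsic platelet responsiveness to collagen is modestly associated with greater loss. It explains about 9% of the variance, with a rough 95% interval for r of −0.1 to −0.5. That fits a platelet contribution to bleeding, but it does not prove causation or predict an individual's loss well.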